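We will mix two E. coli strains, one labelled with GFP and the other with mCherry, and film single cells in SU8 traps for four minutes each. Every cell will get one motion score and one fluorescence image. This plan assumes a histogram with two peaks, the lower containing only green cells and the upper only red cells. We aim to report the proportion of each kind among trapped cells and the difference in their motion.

We will use whole-recording scores, dividing the standard deviation of occupied-trap intensity by that of an empty trap. Two peaks alone would not establish two kinds of cell, because trapped swimmers switch between strong and weak motion, and would call for traces over time. Here, however, each peak carries just one label, which identifies the two kinds independently of motion. We will therefore treat the peaks as the two strains and report each strain's proportion and median score, with intervals from resampling cultures and cells.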